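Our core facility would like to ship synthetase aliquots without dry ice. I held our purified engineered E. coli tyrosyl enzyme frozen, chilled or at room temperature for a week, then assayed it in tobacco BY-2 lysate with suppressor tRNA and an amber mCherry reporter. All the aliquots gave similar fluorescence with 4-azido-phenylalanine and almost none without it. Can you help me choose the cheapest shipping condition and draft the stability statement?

BY-2 lysate can make an amber reporter from that tRNA and analogue without any engineered synthetase, apparently using host enzymes. Your aliquots could therefore look alike even if warmth had destroyed one, and the analogue-free wells would not warn you. Hold the stability statement until you know the assay responds to your enzyme.

Retest each aliquot in replicate (C), beside reactions lacking nothing but synthetase (H) and an amber-free mCherry reference (R). Keep the analogue-free wells, subtract a template-free blank throughout, and compare storage conditions by (C − H)/R. Host charging is thinly documented, so H must come from your own lysate.

Titrate the frozen stock from zero as well. If C and H both approach R, lower the analogue or tRNA and titrate again. Compare aliquots at a dose where fluorescence still rises with enzyme, and cross-check with O-propargyl-tyrosine, if accepted, using its own omission controls.

Choose the cheapest condition that reproducibly exceeds H and preserves the frozen stock's gain. Describe that gain as assay performance, since it is not a catalytic rate.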